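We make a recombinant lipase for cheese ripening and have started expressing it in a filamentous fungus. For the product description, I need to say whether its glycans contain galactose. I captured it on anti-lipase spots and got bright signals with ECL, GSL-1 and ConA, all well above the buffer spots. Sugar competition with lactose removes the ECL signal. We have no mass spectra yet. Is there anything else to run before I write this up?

The bright ConA signal suggests a mannose-rich protein, which makes your other two signals ambiguous. ECL and GSL-1, like EEL, can bind yeast-made protein showing only high-mannose glycans, so a fungal product deserves the same caution. Lactose competition implicates ECL's binding site without identifying the glycan it held. This unexpected binding is thinly documented and varies between labs, so check your lipase directly.

First, probe with microvirin, which is more selective for high-mannose glycans than ConA. Then prepare four aliquots: a mock digest, a β1-4-galactosidase digest for ECL, an α-galactosidase plus α-N-acetylgalactosaminidase digest for GSL-1, and an Endo H digest. Verify removal independently, confirm equal capture with an antibody probe, and read dilutions below saturation.

Set each lectin's cutoff at the mean plus three standard deviations of its replicate galactosidase-treated wells, investigating any that remain well above buffer. Report galactose only if the mock exceeds that cutoff and galactosidase lowers the signal, or if mass spectrometry supports it. Loss after Endo H implicates high-mannose or hybrid glycans. Do not substitute an untested yeast lipase as your negative, because it could outshine a real positive.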